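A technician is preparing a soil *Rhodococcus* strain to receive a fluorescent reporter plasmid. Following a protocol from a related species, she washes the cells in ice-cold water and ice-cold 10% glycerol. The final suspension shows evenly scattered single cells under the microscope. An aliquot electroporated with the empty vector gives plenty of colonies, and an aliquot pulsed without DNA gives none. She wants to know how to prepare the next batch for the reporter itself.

**Question 1. When would the temperature of her washes deserve a second look?**

It would matter if the cells clumped during washing and then transformed poorly. Cold washes can do this to some soil actinomycetes, even when a close relative tolerates them. The aggregates probably keep DNA away from cells and make the pulse uneven. For such a strain, she would try washing at room temperature and chilling only the final suspension.

**Question 2. Which observation decides whether that applies here?**

The microscope shows single cells after the last cold wash, so there is no aggregation to correct. The plentiful empty-vector colonies agree with this, and the blank no-DNA plate shows that selection works. The borrowed protocol suits her strain.

**Question 3. What should she do with the next batch?**

She should keep the ice-cold washes and the same pulse settings. She should electroporate the reporter alongside empty-vector and no-DNA controls, recover and plate as before, and confirm several resistant colonies by PCR. Nothing here calls for a comparison of wash temperatures.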